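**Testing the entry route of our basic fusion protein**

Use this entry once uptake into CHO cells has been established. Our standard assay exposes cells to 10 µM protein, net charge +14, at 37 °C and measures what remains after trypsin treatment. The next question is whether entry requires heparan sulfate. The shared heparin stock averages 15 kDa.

1. Estimate how many proteins a chain holds, n, unless calorimetry is available. Our heparin carries roughly 70 charges, so n is about 70/14 = 5.
2. Calculate proteins supplied per chain: R = protein µM × heparin kDa ÷ heparin µg/mL. Above n, heparin can multiply uptake instead of blocking it, probably because cells endocytose large complexes.
3. Always run a series, such as 0, 3, 10, 30, 90 and 180 µg/mL. Low doses may also inhibit, and outcomes vary among labs, so R cannot predict direction.
4. Start competition controls at 90 µg/mL, where R = n/3, because excess chains inhibit. Confirm this provisional threshold on your curve.
5. Look for aggregates by dynamic light scattering at zero, low and high doses. Do not filter or spin mixtures, as that removes them.
6. Retest enhancing doses at 4 °C beside chilled protein alone. Expect inhibition, since endocytosis stops.
7. Substitute a 20-sugar fragment, because chains that cause no aggregation should give no boost.
8. Verify dependence with heparinases, since a rise does not disprove it.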